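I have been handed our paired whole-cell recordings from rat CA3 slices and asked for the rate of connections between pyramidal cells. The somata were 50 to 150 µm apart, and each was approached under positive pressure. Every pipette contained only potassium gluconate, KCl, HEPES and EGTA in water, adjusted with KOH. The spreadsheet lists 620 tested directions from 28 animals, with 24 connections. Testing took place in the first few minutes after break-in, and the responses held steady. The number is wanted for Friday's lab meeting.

Can I take this count at face value? Paired recording can hide CA3 connections when the pipettes carry ATP and GTP, possibly because solution spilled during the approach suppresses transmission before the first sweep. If that applied here, I would want interleaved slices with nucleotide-free pipettes before interpreting the rate.

But our recipe is just salts, buffer and chelator. There was no ATP or GTP to spill, so that comparison has nothing to remove. Rundown is the concern with such a solution, and the early testing and steady responses give me no reason to suspect it.

I will do the ordinary calculation. Connections divided by tested directions gives 24/620, or about 3.9%. A pair tested both ways contributes two directions. For the 95% interval, I will resample whole animals, since recordings from one rat are not independent.

Friday's slide will show the rate, its interval, the cell spacing and the internal solution. I will add the usual remark that slicing cuts some axons and that very weak responses can escape detection.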